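**Choosing what to measure on a blot**

Anyone delivering genes to the inner ear might assume that the synapsin promoter confines expression to neurons. In newborn gerbils it can also label most inner hair cells, possibly because so much vector arrives locally. Routine thin sections contain few hair cells, making this easy to miss.

A tool can thus look exclusive simply because the usual inspection gives its other targets little chance to appear.

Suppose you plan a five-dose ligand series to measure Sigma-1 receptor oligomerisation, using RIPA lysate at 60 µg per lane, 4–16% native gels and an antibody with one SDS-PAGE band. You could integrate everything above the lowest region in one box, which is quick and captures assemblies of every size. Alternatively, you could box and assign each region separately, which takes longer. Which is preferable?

A single box presumes that selectivity seen in one view holds in another, and silently absorbs anything the first view missed. Here the antibody is the promoter, and the denaturing blot is the thin section, which cannot show what binds under native conditions. The counterpart of the hair cells is a strong top band that can persist in knockout cells. Pooling it would exaggerate oligomers and flatten the dose curve.

Its source is unknown, so unlike hair cells it cannot be counterstained. Treat it as probably non-specific, and assign the regions separately:

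1. Run wild-type and knockout lysates on the same native gel, accepting only regions missing from the knockout.
2. Compare 25 and 60 µg. The top should weaken at 25 µg, although that alone does not establish background.
3. Treat intact cells with the antagonist BD-1047 at 2 µM for three hours, and confirm a shift from the lower region to the middle.
4. At each dose, calculate O/(O+P) from the middle oligomers (O) and lower protomers (P), excluding the top.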